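A reaction that runs well on clean material may stall on a real sample, because the sample supplies more than the target.

In sequencing library preparation, for instance, USER II enzymes cut free hairpin adapters efficiently, yet leave most ligated product unopened when added straight to a heated ligation mixture. Column purification restores cutting. An inhibitor is probably carried over, though its identity is unknown. The clean control vouches only for the enzyme.

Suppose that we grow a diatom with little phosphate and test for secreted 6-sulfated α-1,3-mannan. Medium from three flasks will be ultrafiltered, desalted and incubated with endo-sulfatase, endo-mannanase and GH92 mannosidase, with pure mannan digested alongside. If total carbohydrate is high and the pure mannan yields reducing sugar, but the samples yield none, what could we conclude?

The control and samples differ in everything surrounding the substrate, and those surroundings can prevent a reaction. Pure mannan is our free adapter, and the concentrate our ligation mixture. Its abundant carbohydrate may even include the inhibitor, so we might wrongly declare that starved cells secrete no mannan.

We could report only "inconclusive", because working enzymes can be wholly inactive on exudate before anion exchange. Bind the medium to the resin, try a 1.35 M NaCl wash and 2.5 M elution, check by acid hydrolysis which fractions are mannose-rich, then desalt and digest those. Keep the reducing-sugar readout, as the product is mainly mannose-6-sulfate and free mannose requires an additional, exo-acting sulfatase. Write "not detected" only when the eluate is negative and recovers a mannan spike as well as buffer does.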